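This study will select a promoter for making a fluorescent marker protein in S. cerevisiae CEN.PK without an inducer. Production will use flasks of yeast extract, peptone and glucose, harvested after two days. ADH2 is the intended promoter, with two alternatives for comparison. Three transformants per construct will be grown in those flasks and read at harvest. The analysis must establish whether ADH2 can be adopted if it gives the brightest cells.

We will subtract the signal of marker-free cells, normalise to biomass and rank the construct means in the usual way. ADH2 is a poor late promoter for strength in CEN.PK minimal-medium batches, where it stays weak after glucose exhaustion despite being strong on fresh ethanol. Our medium contains yeast extract and peptone, in which it can switch on fully, and our readings will come from the production culture itself. The ranking therefore applies directly. If ADH2 is brightest at harvest, we will adopt it.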